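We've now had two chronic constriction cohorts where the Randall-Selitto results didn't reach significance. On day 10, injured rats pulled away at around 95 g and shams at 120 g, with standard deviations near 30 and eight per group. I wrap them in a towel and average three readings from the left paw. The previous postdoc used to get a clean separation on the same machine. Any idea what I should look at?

My best bet is that restraint and technique are adding noise and shrinking a real effect. A 25 g difference with an SD of 30 gives only about 35% power at eight per group. You'd need around 24 per group, so improve the measurement first. I'd check these in order:

1. The rats may be stressed by the wrap. Struggling looks like withdrawal, while stress analgesia raises injured thresholds. Habituate them to the towel and machine for three to five days, hold them loosely with the leg free, and test only when they're relaxed.

2. Your placement or endpoint may differ from the postdoc's. Mark a spot on the dorsum between the third and fourth metatarsals, since the medial paw has spared saphenous innervation. Ask whether they scored withdrawal or vocalisation, and leave a few minutes between readings. A consistent fall across your three suggests sensitisation.

3. The constriction may be inconsistent. Use four 4-0 chromic gut ligatures about 1 mm apart, tightened until they barely constrict the nerve, often with a brief twitch. Check that the suture material hasn't changed. Injured rats splitting into responders and nonresponders would point here.

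4. The setup may have changed. Check the added weights and scale multiplier, that the tip is undamaged, and that the arm moves freely.

The quickest way to separate these is to plot your individual values beside the postdoc's. Lower or noisier shams implicate handling or setup, while similar shams with less sensitive injured rats implicate surgery. If you still have animals, run von Frey and have an experienced colleague repeat Randall-Selitto blind. Clear allodynia means the surgery worked.

Next time, take baselines, measure both paws and test blind on days 10 and 14, with the left minus right difference as your prespecified outcome. Aim for a baseline SD of 15 to 20 g before operating. If you can't get there, switch to von Frey, which avoids restraint.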